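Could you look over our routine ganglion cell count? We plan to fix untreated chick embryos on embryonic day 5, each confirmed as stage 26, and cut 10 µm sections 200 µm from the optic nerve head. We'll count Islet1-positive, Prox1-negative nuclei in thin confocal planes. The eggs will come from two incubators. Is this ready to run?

Two incubators might mean different rates of development, but staging every embryo deals with that.

I paused over letting a marker rule define a cell type, since that inflates counts whenever another population meets the rule. In infected mouse skin, for instance, cells probably of another lineage carry macrophage markers and get counted as macrophages. In chick retina, neurofilament-M and RA4 label precursors of every neuronal class, and even your rule admits cholinergic amacrine cells at day 6, or potentially sooner if development is accelerated.

Your embryos, however, are untreated and at stage 26, within the window where the rule gives a sound estimate. Prox1 already removes the few horizontal cells that express Islet1. Run it as written, counting across the full retinal thickness.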